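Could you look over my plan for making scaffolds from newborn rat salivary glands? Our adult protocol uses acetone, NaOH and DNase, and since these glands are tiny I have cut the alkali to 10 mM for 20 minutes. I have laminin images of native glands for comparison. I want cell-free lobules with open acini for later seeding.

Crosslink the fresh glands before the acetone, while cells still support the matrix. Newborn matrix can collapse once emptied, even in brief, dilute NaOH.

Agitate them for 5 minutes at room temperature in freshly made 5 mM EDC, a water-soluble carbodiimide, in 0.1 M MES, pH 4.7. Rinse thoroughly with ultrapure water, then run your protocol. EDC is thought to stay outside intact cells, so they remain removable.

The evidence comes from mouse pancreas imaging, so compare glands with and without EDC for open acini, continuous laminin and loss of nuclei and E-cadherin.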